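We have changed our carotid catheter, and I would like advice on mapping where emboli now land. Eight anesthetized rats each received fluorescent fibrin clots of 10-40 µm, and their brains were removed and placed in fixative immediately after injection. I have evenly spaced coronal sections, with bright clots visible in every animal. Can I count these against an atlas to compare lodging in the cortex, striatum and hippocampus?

Count the clots in your existing sections and compare regional densities as you propose. Fibrin counts become misleading when rats survive long enough to clear the clots, which at this size can be undetectable within 24 hours. A survival experiment would therefore need sampling in the first hours, with non-degradable beads to distinguish clearance from failed delivery. Your brains were collected immediately, leaving essentially no time for clearance. The visible clots also show that every injection delivered material and that the label survived processing.

Register each section to the atlas and outline the three regions in the injected hemisphere. Apply the same size and brightness thresholds throughout, counting each clot once even if it spans several optical planes. For each region, divide the count by the volume examined, which is the summed outlined area multiplied by section thickness. Compare regions within each rat, then summarize those differences across the eight animals with confidence intervals. You can report the result as the initial distribution of emboli delivered by the new catheter.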